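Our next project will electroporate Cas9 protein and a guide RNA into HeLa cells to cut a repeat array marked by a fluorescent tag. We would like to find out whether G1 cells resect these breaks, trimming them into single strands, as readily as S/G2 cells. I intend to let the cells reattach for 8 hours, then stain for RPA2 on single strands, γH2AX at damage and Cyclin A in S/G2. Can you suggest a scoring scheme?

The 8 hours allowed for reattachment are also hours in which Cas9 can cut and cells can process the ends. In U2OS and RPE-1 cells, ribosomal DNA broken by transfecting I-PpoI nuclease mRNA is resected chiefly in S/G2 for 2 hours, but G1 resection is appearing by about 4. Your locus and enzyme might run faster or slower. Any comparable catching up would make G1 look more capable than it was initially.

Split one electroporation into samples for 0, 1, 2, 4, 6 and 8 hours, spinning cells onto slides so you need not wait for attachment. Prepare catalytically dead Cas9 samples identically to obtain a background for each Cyclin A group. Score γH2AX and RPA at the tagged array, and compare RPA foci per damaged cell between groups. Verify the signal, late G1 included, by knocking down the resection factor CtIP.

Locate the first sample with both groups cut and RPA above background in either. Stay with 8 hours if the gap survives that long. Otherwise, use that first sample and present late G1 foci separately.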